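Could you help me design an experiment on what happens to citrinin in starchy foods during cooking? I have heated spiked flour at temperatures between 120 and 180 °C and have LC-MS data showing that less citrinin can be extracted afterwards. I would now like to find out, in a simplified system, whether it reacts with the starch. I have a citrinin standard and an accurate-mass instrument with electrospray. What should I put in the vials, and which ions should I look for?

Put starch itself in the vials. The convenient small model, methyl glucoside, can make citrinin disappear without producing identifiable adducts, which could lead you to dismiss binding wrongly.

Blend 100 mg soluble starch with 100 µL water and 200 µL of 1 mg/mL citrinin in acetonitrile. Make three replicates, plus controls omitting each reactant. Dry overnight and heat open at 140 °C for one hour. To release measurable pieces, incubate with 2 mL water and 100 µL thermostable α-amylase for half an hour at 95 °C. Add 200 µL cooled supernatant to 800 µL acetonitrile, centrifuge, and dilute to 40% acetonitrile for reversed-phase LC-MS in positive mode.

When predicting ions, subtract CO₂ as well as water from citrinin plus sugar, because the simple ester gives very little signal. Extract m/z 369.1544 and its homologues, 531.2072 and the more doubtful 693.2600, within 5 ppm. Credible peaks precede citrinin, are more than double the starch blank, and never appear without starch.

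These structures remain provisional, so check for the citrinin-derived fragment at m/z 207.102.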